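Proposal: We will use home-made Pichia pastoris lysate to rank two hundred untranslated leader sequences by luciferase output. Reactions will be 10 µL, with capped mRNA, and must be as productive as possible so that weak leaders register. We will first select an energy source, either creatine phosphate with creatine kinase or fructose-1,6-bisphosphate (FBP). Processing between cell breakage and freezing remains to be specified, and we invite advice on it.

Review: The unspecified step will set the conditions for two candidates with different requirements. When such a step is filled in from habit, the candidate nearest its optimum tends to win, and the order may not hold elsewhere. Newborn mouse pituitary cells, for example, far outdo adult cells at forming organoids in a pared-down medium, but the customary adult recipe hides the difference.

The habit here would be gel filtration or dialysis. The creatine system regenerates ATP by itself, but FBP depends on the lysate's glycolysis, and desalting probably deprives that pathway of small molecules. You could reject FBP and lose the sensitivity needed for weak leaders.

Please choose processing and fuel together. Clarify at 1,500 g for five minutes and 8,000 g for ten, then desalt only a portion. Try each source in each portion, starting at 20 mM with 35% lysate, and tune magnesium separately for each. In unfiltered Pichia lysate the order can flip, with FBP giving around twice the yield, though support for that figure is narrow. Supplementing desalted lysate with NAD and phosphate does not appear equivalent, and NAD can make crude lysate less productive. Adopt crude lysate with FBP if it matches or beats your best creatine phosphate reaction.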